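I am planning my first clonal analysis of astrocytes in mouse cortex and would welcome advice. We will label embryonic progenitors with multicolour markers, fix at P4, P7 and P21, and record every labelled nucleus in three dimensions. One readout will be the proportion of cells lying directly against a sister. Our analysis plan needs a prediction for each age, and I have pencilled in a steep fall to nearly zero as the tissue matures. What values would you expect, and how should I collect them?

Pencil in a flat line at about 20%. Division is indeed almost over by P21, but sisters also become less inclined to move apart. Early pairs form often and disperse quickly, whereas later ones form rarely and seem to linger. A forecast based on proliferation alone will be severalfold too low at your last age, and reading those pairs as new divisions would greatly exaggerate late growth.

The most useful change is to give division and separation their own measurements.

1. Add EdU and Ki67 to the design, and base every statement about proliferation on them. Expect some close pairs to lack Ki67 even in the first week, though this does not date their birth.
2. Accept cells as sisters when they share a colour combination with a frequency under 2% and lie less than 600 µm apart. Tune that distance using your rarest combinations.
3. Score a doublet when the three-dimensional gap between sister nuclear centres is below your mean nuclear diameter, around 6 µm. Calculate 100 × cells in doublets / labelled astrocytes scored, mouse by mouse. Keep P21, since it exposes the lasting fraction.
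4. For both P4 and P7, inject one group with EdU 24 hours before fixation and another 48 hours before. Measure the spacing of EdU-positive sisters. It should be wider after the longer delay, but distinctly tighter at P7, averaging less than the width of one astrocyte territory.
5. Plot cortical depth for doublets and for EdU-positive pairs. You should find doublets at all depths and the recently divided pairs mostly in upper layers.

Treat 20% as a guide, because the evidence is limited, the cutoff affects it, and small age differences are possible. Stalling is deduced from fixed tissue, and its cause is unsettled. Run these checks afresh if you move to older mice, injuries or other regions.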